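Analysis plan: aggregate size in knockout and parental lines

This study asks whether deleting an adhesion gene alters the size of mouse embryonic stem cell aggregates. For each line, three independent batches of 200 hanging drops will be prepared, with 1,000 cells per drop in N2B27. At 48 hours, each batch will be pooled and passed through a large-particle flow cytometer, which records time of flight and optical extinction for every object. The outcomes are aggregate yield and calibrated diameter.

The customary first move would be to gate on the largest events until about 200 remain per batch. We will not do this, because even parental cells are expected to form multiple, unequal aggregates in N2B27 drops. Single aggregates are characteristic of serum-and-LIF drops and of N2B27 in round-bottomed wells. A gate built on that expectation would discard real aggregates, exaggerate size and uniformity, and possibly hide the genotype effect.

Because prior evidence is slight and descriptive, about ten intact drops per batch will be photographed just before harvest. Their mean count, k, gives a predicted event total of 200 × k × the fraction recovered. The lower gate will be placed beneath the smallest true aggregates seen in either line, and applied to both.

Runs falling far short of prediction will be investigated for transfer loss, fusion and excessive gating, even when they return nearly 200 events. We will present counts per drop and complete diameter distributions, with batch as the replicate. Size differences will be interpreted alongside k, since dividing the same cells among more aggregates itself reduces diameter.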